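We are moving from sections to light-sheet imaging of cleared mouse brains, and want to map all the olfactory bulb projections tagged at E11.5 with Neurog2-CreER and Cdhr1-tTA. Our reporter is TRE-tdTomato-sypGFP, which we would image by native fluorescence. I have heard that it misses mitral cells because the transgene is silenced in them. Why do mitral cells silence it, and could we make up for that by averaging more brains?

A light-sheet map records only those tagged axons that carry enough fluorescence to detect. In sections, your reporter shows accessory projections brightly and mitral axons barely, so E11.5 induction looks almost purely accessory although both pathways are tagged. Averaging brains preserves that omission.

Silencing is plausible, but you are treating a hypothesis as settled. The loss does lie in reporter expression or detection, since ROSA26-TRE-mGFP reveals both pathways with identical drivers and timing. However, it could simply be that modest expression shows up with antibody-stained membrane GFP and escapes notice with unstained tdTomato.

The same plan serves in either case. Repeat the E11.5 induction with ROSA26-TRE-mGFP, leaving drivers and dose unchanged, and use a clearing protocol compatible with anti-GFP staining. Clearing may alter what is visible, so process E12.5-induced brains alongside and confirm that their abundant mitral axons can be followed into piriform cortex. Keep the tdTomato brains, which give higher accessory cell counts.

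Build your map from both reporters, and take the main bulb pathway from mGFP.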